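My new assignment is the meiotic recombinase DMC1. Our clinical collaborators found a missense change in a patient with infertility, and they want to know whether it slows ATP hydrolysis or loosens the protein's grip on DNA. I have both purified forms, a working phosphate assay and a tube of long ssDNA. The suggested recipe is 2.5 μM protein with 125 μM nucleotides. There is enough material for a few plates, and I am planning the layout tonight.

One DNA concentration cannot separate those explanations, and 50 nucleotides per protomer could miss both. Abundant DNA can compensate for weak binding. It also pushes DMC1's relative, human RAD51, past its activity peak, where wild type can look like a variant that is really almost twice as slow. I don't know whether DMC1 declines or just plateaus, so my first plate must tell me.

Each protein gets 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, with protein fixed and ATP at 1 mM. My provisional comparison point is 3, which is 7.5 μM nucleotides.

If the patient's protein needs more DNA to reach its best rate, I will suspect binding or assembly, verify concentrations and run a direct binding assay. If it tops out lower at the same ratio and never recovers, weak binding becomes unlikely.

Given a common optimum, the next plates will cover 5 μM to 1 mM ATP there, in triplicate, for kcat and Km. I will make no claim about recombination without measuring strand exchange.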